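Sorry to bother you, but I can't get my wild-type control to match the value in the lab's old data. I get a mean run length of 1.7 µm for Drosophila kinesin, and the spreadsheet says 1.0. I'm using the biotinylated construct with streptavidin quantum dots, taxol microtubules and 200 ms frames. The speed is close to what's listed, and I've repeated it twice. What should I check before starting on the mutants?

My first suspect is more than one motor per quantum dot. Each dot carries several streptavidins, and a second kinesin lengthens runs while barely changing speed. Your measurement may also be fine, though, since 1.0 and 1.7 µm are both plausible for this motor under different conditions.

Before using any reagents, find out how the old number was obtained. If it came from GFP or a dye, bleaching may have shortened those runs, whereas quantum dots stay visible. A dot also diffuses more slowly than a bare motor, which can favour rebinding. Check the buffer too, because runs are generally longer in BRB12 than in BRB80, and confirm that the construct is the same.

Then compare the analysis. At 200 ms per frame you will miss the shortest runs, and a plain average of an exponential distribution is inflated by roughly your minimum cutoff. Counting only runs over 0.5 µm turns a true 1.0 into 1.5. Subtract your cutoff from the mean, or fit the cumulative distribution with an offset, and check that your tracker isn't joining separate runs across gaps. If the old movies survive, putting them through your own analysis is the quickest test of all.

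At the bench, hold the dots constant and try your present motor concentration alongside threefold and tenfold dilutions, reaching at least ten dots per motor. Add the motor to the dots with quick mixing, then block with free biotin once they have bound. Collect about 150 runs each on long microtubules. If run length falls and levels off, you had multiple motors and should work on that plateau. Discard unusually bright spots that never blink, as these are probably aggregates.

If it stays at 1.7 µm across dilutions with a single exponential distribution, accept that as your baseline and start the mutants. Run wild type alongside them each day with the same ratio, buffer and analysis, since that comparison matters more than matching the spreadsheet.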